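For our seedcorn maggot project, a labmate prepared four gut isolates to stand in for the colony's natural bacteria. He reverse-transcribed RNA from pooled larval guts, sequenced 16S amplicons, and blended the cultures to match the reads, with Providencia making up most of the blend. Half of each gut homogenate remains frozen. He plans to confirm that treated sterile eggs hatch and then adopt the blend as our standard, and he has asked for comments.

Bacterial cells carry very different amounts of rRNA depending on their taxon and growth state. Providencia may therefore dominate these reads far more than it dominates the gut, and it may not be the most numerous genus at all. Blending by those reads risks an excess that leaves larvae surviving worse than germ-free ones, even if all four isolates are well chosen.

He should extract DNA from the remaining homogenates by bead beating and repeat the survey. Each isolate's share is its genus's mean DNA abundance divided by the total for the chosen genera. If the leader then far exceeds its surveyed range, he should add members. Suspensions of equal viable density can then be combined in those shares.

Hatching can look normal with a harmful blend, so he needs larval survival and weight from replicate dishes, alongside natural-community and germ-free controls. That check also matters because DNA has biases too, and laboratories' findings do not all agree. If performance disappoints, he should culture survivors' guts and cut back the dominant isolate first.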